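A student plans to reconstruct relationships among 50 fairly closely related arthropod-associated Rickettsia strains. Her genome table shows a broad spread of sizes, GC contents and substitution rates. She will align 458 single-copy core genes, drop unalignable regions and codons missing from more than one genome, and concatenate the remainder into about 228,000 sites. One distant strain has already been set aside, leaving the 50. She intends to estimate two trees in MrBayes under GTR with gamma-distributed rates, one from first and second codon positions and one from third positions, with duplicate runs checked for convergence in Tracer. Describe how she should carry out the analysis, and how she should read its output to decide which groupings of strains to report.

Following the ancestral signal from genome to tree, the first loss comes at filtering, which removes accessory genes and the most variable regions. That costs some resolution, but 228,000 sites should leave plenty. Concatenation then merges gene histories, although occasional transfers are unlikely to outweigh 458 genes.

At the model step, shared GC content or repeated substitutions could pass for ancestry. To rearrange the main groups, such convergence would have to outweigh the inherited changes along their branches. These strains are close relatives, all AT-rich, and the distant one is gone, so I would expect trouble only at a few short, deep branches. Her two trees help expose this, because third positions are much more susceptible.

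She should go ahead, aligning by codon and analysing roughly 152,000 first and second positions and 76,000 third positions separately. After discarding burn-in, she should look for overlapping Tracer traces, effective sample sizes above 200, and an average standard deviation of split frequencies below 0.01 in MrBayes. The trees should largely agree. She can report groupings with posterior probabilities of at least 0.95 in both as core-genome relationships, treating the trees as unrooted. Conflicts should be shown as unresolved, checking whether they join long branches or strains of similar GC content.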